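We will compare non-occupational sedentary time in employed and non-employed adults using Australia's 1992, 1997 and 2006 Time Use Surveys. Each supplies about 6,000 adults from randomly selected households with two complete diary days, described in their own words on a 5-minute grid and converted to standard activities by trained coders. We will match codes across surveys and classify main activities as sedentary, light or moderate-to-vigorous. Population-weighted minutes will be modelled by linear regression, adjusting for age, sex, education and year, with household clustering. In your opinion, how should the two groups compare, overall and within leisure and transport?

The comparison depends partly on whether both groups record their days in similar detail. Someone at home might write one long television block that conceals chores, while a worker's day has more obvious boundaries, so lumping need not cancel. However, own-word diaries on a five-minute grid, completed for whole days and professionally coded, capture long activities well. Lumping mostly loses brief episodes, in both directions. It would have to misallocate an hour or more daily in one group to erase the likely leisure gap, which seems implausible. Episodes per diary, tabulated by group and year, would reveal any marked difference.

The larger asymmetry is the time available. Workers spend roughly five hours a day at work, averaged across the week, and you exclude those hours, including any sitting. That is appropriate for your question, but it means lower non-occupational sitting cannot be read as lower total sitting. Adjustment for age and sex won't remove this, so I would also report sedentary time as a share of non-work waking time, where the groups should be much closer.

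I expect non-employed adults to have more non-occupational sedentary time overall, by roughly one and a half to two and a half hours daily, mostly from leisure and especially television. Transport should go the other way, with employed adults sitting roughly 15 to 30 minutes longer, provided commuting is consistently counted as transport. That offsets only a small part of the leisure difference. Adjustment should narrow the crude gap, since many non-employed adults are retired, but I expect these directions in all three surveys.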